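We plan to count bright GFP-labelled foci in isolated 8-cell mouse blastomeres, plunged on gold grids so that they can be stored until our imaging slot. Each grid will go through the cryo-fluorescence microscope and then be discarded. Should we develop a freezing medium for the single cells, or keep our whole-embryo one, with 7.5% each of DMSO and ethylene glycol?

Most people would ask about harm to later development, but these cells will never be cultured again.

Moving a recipe to a smaller specimen can leave an unnoticed surplus, which matters if the additive weakens the signal being measured. In electron tomography it does, by making solvent scatter more like protein. That is why blastomeres intended for averaging are frozen in only 2.33% of each.

Your grids, however, never enter an electron microscope. You detect light emitted by a label, with no reliance on protein standing out from solvent by density, and no particles to align. Recovering that contrast would gain you nothing. Keep the whole-embryo medium and its usual stepwise loading, and plunge as planned.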